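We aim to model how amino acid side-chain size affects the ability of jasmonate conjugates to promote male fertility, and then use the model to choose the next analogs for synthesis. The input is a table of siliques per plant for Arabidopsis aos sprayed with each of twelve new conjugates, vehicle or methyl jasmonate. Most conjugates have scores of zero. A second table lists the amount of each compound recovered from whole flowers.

Modeling will wait until the zeros can be interpreted. Spraying leaves aos essentially sterile even with the active hormone JA-Ile, so these scores could steer synthesis away from good compounds. Neither methyl jasmonate rescue nor recovery from whole flowers demonstrates that conjugates reached responsive anthers.

We will first seek reproducible JA-Ile rescue, trying the unproven option of application inside buds. All twelve conjugates will then be retested identically beside JA-Ile, methyl jasmonate and vehicle, and only those counts will be modeled. Failing that, we will model COI1–JAZ binding across several JAZ proteins and restrict our claims to binding.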